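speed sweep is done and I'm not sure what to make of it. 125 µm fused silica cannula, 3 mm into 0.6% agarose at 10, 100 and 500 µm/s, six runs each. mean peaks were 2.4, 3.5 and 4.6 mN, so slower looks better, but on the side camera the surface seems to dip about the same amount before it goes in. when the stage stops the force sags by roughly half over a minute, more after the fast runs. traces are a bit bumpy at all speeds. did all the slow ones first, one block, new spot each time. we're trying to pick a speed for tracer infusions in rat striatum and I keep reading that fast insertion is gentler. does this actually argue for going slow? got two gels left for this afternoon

No, not by itself. I'd pick about 100 µm/s for the rats and let backflow decide any change. Agarose resists more at higher speeds because of drag on the shaft and water having less time to move through the gel, which also fits the larger sag after fast runs. Lower force therefore needn't mean less damage, and your similar dimpling suggests no clear advantage at the surface. The bumps may be stick-slip or, if your cannula is flat-ended, the tip repeatedly compressing the gel and opening conical cracks. That cracking can persist at low speed even as force falls. It may not happen in every setup and is unconfirmed in living brain, so check your tracks before blaming it.

The "fast is gentler" advice comes largely from electrode work, often at millimeters per second or more, where the aim is to get through the pia with little dimpling. Agarose has no pia or blood vessels, so it can't test that. For tracer, what matters most is whether it stays at the tip or runs up the track.

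Your trend is probably real, but speed is confounded with run order, since the block may have dried or changed temperature. Use the first gel for six runs per speed, shuffled within each set of three. Keep sites at least 5 mm apart and away from the walls, wipe the cannula between runs, and keep the gel covered. Record withdrawal too, since a substantial pull suggests friction or adhesion.

Use the second for dye infusions, three or four per speed, again shuffled. Go to your planned striatal depth, typically 4 to 5 mm, if that leaves several millimeters of gel beneath. Wait two minutes, then infuse at your intended settings, or 0.3 µL at 0.1 µL/min, and measure how far dye climbs the shaft on the side camera. Look for dye filling cones or branches, since spread along gel cracks may not predict backflow in brain. Check flow before each run, because an agarose plug can release suddenly and mimic backflow. If time is short, do this gel first.

If one speed clearly refluxes less, take it. Otherwise stay at 100 µm/s, which reaches the striatum in under a minute. In the rats, nick the dura, wait 5 to 10 minutes after infusing, withdraw slowly, and check the track histologically in the first couple of animals.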